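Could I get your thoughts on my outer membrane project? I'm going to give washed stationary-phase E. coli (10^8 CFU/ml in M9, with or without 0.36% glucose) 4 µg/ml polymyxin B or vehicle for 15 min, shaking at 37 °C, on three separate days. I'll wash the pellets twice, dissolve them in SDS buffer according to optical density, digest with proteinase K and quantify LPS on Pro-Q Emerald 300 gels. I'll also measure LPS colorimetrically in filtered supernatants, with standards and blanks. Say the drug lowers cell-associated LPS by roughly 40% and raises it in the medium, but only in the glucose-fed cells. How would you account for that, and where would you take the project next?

Less LPS on the cells and more in the medium points to release, and the glucose requirement suggests that the cells have to be metabolically active for it to happen. Fifteen minutes allows very little growth from stationary phase, and the fed vehicle control covers the effect of feeding itself.

Could the fed cells simply be bursting? That could put LPS in the filtrate, but think about what it would do to your gel. You load by optical density, so a cell that disintegrates takes away both its turbidity and its LPS, leaving the ratio about the same. A leaky cell or empty envelope scatters less light but still pellets with its LPS, which would push the ratio up. Lysis is therefore a poor explanation for a 40% fall. The cells you recover have lost LPS, whether or not they are still viable.

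My account would be that polymyxin binds LPS and drives its shedding from the outer membrane, in a process that needs metabolism, plausibly because it depends on continued LPS synthesis and export.

I would next replace glucose with 2-deoxyglucose to test the need for a usable fuel, and add an LpxC inhibitor such as CHIR-090 to fed cells to test the need for new LPS. Then follow shedding, SYTOX entry and viable counts over time, to learn whether losing LPS is what lets polymyxin reach the inner membrane and kill.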